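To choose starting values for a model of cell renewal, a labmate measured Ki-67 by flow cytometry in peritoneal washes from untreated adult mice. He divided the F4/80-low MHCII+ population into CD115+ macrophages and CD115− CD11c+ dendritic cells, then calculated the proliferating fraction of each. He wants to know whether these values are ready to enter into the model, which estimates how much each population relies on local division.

They are not ready, because his macrophage gate includes apparent dendritic cells, whose Ki-67 could distort the renewal estimate. These sit among the CD115+ CD11c+ events, where neither CD64 nor CD206 cleanly distinguishes lineages.

Since he already permeabilizes, he should repeat with intracellular RELMα and a fluorescence-minus-one control. For every mouse, RELMα+ double-positives remain macrophages, while RELMα− double-positives join the dendritic cells. He can then recalculate both Ki-67 fractions. Evidence for this assignment is slim, so he should check the reassigned cells for Ly6C, which suggests monocyte origin.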